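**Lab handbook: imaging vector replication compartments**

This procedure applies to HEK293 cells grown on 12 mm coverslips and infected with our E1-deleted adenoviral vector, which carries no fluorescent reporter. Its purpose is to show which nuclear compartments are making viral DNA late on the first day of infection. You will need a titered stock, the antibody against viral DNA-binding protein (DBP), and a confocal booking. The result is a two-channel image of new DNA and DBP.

1. Choose 5-vinyl-2′-deoxyuridine (VdU), and leave the EdC kit for A549 work. This choice matters most, because EdC leaves replicating adenoviral DNA nearly unlabeled in HEK293 and HER911 cells, however good the click reaction.
2. Add 50 µM VdU at 16 hours after infection and stop at 20 hours. Withhold it from one infected coverslip to measure probe background. On first use, also test lower doses and compare infectious yields to detect interference.
3. Preserve the cells with 3% paraformaldehyde for 15 minutes, neutralize leftover fixative with 25 mM ammonium chloride for 10, and open membranes with 0.5% Triton X-100 for 5.
4. Stain DBP with a far-red secondary, because the DNA probe occupies the green channel.
5. Cover every coverslip with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Do not substitute a conventional tetrazine, since efficient detection relies on intercalation.
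6. Accept signal that coincides with DBP and exceeds the no-VdU control. Dark compartments alongside a working positive control suggest failed incorporation.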